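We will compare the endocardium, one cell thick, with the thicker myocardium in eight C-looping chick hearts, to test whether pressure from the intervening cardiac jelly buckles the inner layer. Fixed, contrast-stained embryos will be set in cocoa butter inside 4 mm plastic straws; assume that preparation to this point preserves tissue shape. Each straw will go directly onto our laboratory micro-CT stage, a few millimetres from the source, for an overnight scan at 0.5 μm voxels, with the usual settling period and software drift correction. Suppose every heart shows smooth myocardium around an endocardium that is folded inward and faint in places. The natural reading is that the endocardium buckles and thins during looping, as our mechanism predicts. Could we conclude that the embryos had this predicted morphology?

The conclusion requires both layers to keep their shape throughout the scan and to be imaged faithfully. Preparation is assumed sound, so any difficulty must arise on the stage.

An endocardium a few micrometres thick spans several 0.5 μm voxels, although true resolution will be coarser than the voxel size. Its thinnest stretches could look faint through partial-volume averaging or low stain content. Faintness is therefore a poor measure of thinning, but neither effect would readily create inward folds.

Movement could matter more. Settling and drift correction deal with displacement of the specimen as a whole, but cannot undo one layer moving relative to another. Preventing that depends on the cocoa butter staying rigid. It softens in the upper twenties Celsius and melts by about 35 °C, or considerably lower if it has set quickly into a less stable crystal form. X-ray absorption should deposit little heat, but the source housing can run warm, and the straw will sit millimetres from it overnight in a closed cabinet. With no specimen temperature given, softening remains a real risk.

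Softening would affect the layers unequally. The thicker myocardium should largely support itself, whereas the endocardium is a delicate sheet between a lumen and soft jelly. If its support yields, it could sag or fold inward, and movement during acquisition would smear its already weak signal. The result would be smooth myocardium around folded, locally faint endocardium, just as the mechanism predicts. The smooth myocardium is thus no internal control, and agreement among eight hearts does not help because all share the same exposure. The butter could also reset before anyone inspected it.

The predicted morphology could not be concluded from these scans as planned. Before scanning embryos, log the temperature overnight inside a dummy straw at the same position and power, adding cooling if needed to keep it well below softening. Then bracket each overnight scan with short scans sufficient to resolve the folds, to establish that they are present at the outset and remain unchanged.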